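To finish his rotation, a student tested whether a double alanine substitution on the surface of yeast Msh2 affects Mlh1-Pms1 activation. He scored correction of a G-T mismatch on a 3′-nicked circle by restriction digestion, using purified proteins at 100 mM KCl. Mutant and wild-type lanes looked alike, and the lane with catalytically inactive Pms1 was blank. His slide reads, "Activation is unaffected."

The slide overstates the result. At 100 mM KCl, an activation defect can be completely hidden while repair still needs the endonuclease. He should compare both proteins at 100 and 140 mM total KCl, counting storage buffers, in repair and direct nicking assays at matched salt. The upper value is provisional and should come down if wild type weakens. At each concentration, he should calculate (mutant − background)/(wild type − background) from three or more experiments. A declining ratio reveals a salt-sensitive defect, while a steady one near 1 still needs confirmation in cells.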